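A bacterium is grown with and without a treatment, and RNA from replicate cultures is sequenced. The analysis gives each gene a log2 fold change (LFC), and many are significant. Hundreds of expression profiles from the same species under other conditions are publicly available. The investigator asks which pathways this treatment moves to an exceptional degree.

Regress out each gene's general variability before ranking. Roughly, |LFC| = f(TP) × r, where TP is transcriptional plasticity, f(TP) is the movement typical of that plasticity, and r is the treatment-specific factor. Raw rankings therefore favor habitually variable pathways. Taking logarithms gives log10|LFC| = log10 f(TP) + log10 r, so regression residuals estimate log10 r.

Estimate TP as the standard deviation of log expression across the public profiles, corrected for mean expression. Among significant genes, fit log10|LFC| against log10(TP) by LOESS for each direction. With residual e and mean fitted value m, run enrichment on sign(LFC) × (10^e + 10^m).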